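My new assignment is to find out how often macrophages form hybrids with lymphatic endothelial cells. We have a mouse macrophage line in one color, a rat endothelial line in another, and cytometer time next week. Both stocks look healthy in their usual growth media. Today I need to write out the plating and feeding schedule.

My instinct is to feed them generously, but 10% serum would leave almost no hybrids. Regular changes of endothelial growth medium would probably suppress fusion too, although that is untested. I will allow serum only for overnight attachment, wash three times with calcium- and magnesium-free DPBS, and then give five days in low-glucose DMEM with 1% bovine serum albumin, without serum or growth factors. Double-positives could rise tenfold or more, which I will check against wells kept in serum. Since engulfed cells also contribute color, I will confirm hybrids by microscopy.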